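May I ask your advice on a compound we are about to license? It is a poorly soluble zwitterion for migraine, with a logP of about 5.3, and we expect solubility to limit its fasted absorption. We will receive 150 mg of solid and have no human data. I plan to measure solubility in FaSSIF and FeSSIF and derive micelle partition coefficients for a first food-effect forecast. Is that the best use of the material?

Split it across four media, your two plus versions containing oleic acid and cholesterol. Your compound resembles GSK3640254, whose fasted solubility drops by around half with oleic acid. For that drug, standard-media coefficients inflate fasted exposure and understate the food effect, although fed predictions look right.

Supplemented media improve its fasted prediction without capturing the pH dependence of fed solubility. That benefit is known only in hindsight, for that drug in SIVA and Simcyp, which is why you should run both kinds.

Make the supplemented fasted medium from 3 mM bile salt and 0.75 mM phosphatidylcholine, plus 0.53 mg/mL oleic acid and 0.027 mg/mL cholesterol. The corresponding fed amounts are 15 mM, 3.75 mM, 6.5 mg/mL and 0.72 mg/mL. Incubate replicates of all four side by side for 24 hours at 37 °C, fasted at pH 6.5 and fed near pH 5.

If standard and supplemented values agree within replicate error in both states, carry on with your original plan. If they differ, fit neutral and ionized coefficients to the supplemented pair only, compare fitted with measured fasted solubility, and build your first forecast on those.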